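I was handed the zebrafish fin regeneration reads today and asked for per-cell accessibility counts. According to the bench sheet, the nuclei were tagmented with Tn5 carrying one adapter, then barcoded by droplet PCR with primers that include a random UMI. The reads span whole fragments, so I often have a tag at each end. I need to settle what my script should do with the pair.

Only one adapter was used, so each strand's ends can pair, probably letting it copy its own tag. I should therefore expect most UMI pairs to match, and keep those reads as normal products. Four in five is my rough guess, though that rests on mammalian cells and one platform. To measure ours, I'll reverse-complement one tag and choose an edit-distance cutoff that few pairs shuffled within cells pass. Matching copies can then correct each other's sequencing errors. Unmatched and single-tag reads stay in, without that UMI correction.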